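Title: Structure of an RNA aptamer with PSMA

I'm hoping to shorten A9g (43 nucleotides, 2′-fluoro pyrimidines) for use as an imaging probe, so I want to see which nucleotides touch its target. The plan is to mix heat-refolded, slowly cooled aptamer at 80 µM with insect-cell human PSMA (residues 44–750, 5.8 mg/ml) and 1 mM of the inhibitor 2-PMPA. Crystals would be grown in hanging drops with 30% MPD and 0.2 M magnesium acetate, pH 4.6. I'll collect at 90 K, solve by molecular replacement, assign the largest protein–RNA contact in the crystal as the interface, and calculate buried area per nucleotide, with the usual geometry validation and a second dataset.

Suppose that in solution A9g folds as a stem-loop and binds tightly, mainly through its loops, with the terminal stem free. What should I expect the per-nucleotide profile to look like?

The main thing I'd weigh is whether the largest contact could be crystal packing. RNA helices often stack end to end or lean against neighbouring proteins, so your free stem may well touch something. To mislead you, though, that contact would have to outsize the real site. Tight aptamer interfaces typically bury very roughly 1,000 Å² per side, whereas individual packing contacts usually bury a few hundred. Your mixture is also near one aptamer per PSMA subunit, at concentrations far above a nanomolar dissociation constant, so the complex should form before the lattice does.

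The low pH, MPD or inhibitor could alter binding, but they would have to displace the aptamer and favour another arrangement. Magnesium should support its fold, and 2-PMPA is small and deeply buried, so local adjustments seem more likely.

Expect an uneven profile, with peaks at loop nucleotides, roughly 50–150 Å² for the most buried, smaller values at adjoining pairs, and almost nothing along the terminal stem. Some loop bases will score low because they face inward or into solvent. Calculate against the biological PSMA dimer, excluding other lattice neighbours. Trim the terminal stem first, keeping enough pairs to hold the fold, and confirm binding at physiological pH.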